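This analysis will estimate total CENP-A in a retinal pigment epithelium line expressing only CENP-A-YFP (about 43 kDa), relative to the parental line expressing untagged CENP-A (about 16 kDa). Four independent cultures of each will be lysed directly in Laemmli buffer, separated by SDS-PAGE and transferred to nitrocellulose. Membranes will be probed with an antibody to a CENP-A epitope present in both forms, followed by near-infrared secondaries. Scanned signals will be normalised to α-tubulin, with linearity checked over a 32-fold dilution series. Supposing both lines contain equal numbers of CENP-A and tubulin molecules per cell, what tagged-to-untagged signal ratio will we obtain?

Equal molecule numbers give equal signals only if both forms survive every step equally. Direct Laemmli lysis dissociates nucleosomes, so provided the DNA is sheared and no pellet discarded, little of either should be left behind. Substantial YFP cleavage is unlikely and would show as extra bands. After denaturation, the shared epitope should be similarly accessible.

Transfer is less even-handed. Untagged CENP-A is a small, very basic histone. It can pass through nitrocellulose, particularly with 0.45 µm pores, wash off during incubations, or stall in the gel once stripped of SDS. The 43 kDa fusion is larger and less basic, and should behave more like an ordinary protein. Retaining 40% of one and 80% of the other would double the ratio, and differences of that order are plausible.

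Neither control detects this. Tubulin reports loading and its own transfer, while a constant fractional loss leaves a 32-fold dilution series perfectly linear.

The ratio therefore cannot be assumed to be 1. It will most likely exceed 1, falsely suggesting more CENP-A in the tagged line, though its size requires measurement. Known amounts of both purified forms, spiked into lysate on the same blot, would supply the correction. A 0.2 µm membrane, a backing sheet and a post-transfer gel stain would help limit and locate losses.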